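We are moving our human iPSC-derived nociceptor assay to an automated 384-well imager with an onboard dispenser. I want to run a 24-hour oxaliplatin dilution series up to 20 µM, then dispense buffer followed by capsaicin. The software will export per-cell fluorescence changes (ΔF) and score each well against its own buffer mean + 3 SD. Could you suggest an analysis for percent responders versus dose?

A cutoff calculated from a control rises when that control contains real responses, on any instrument. With one line and pipetting setup, a day at 20 µM oxaliplatin makes some nociceptors respond to buffer. Watch for this with your dispenser, because a stricter cutoff at the top dose could hide capsaicin responses and bend your curve.

1. With imaging settings fixed, set one ceiling for all doses, above zero-dose buffer noise and below definite capsaicin signals. Do this before comparing doses.
2. Plot the software's cutoffs against dose and review the strongest buffer events. If they are drift or displaced cells, keep the higher cutoffs and correct the acquisition.
3. Elsewhere, score capsaicin ΔF against min(buffer mean + 3 SD, ceiling).
4. Plot the percentage passing the ceiling on buffer as its own curve.
5. Redraw the capsaicin curve without those cells and at neighboring ceilings.

I cannot promise how many true responders this retrieves. You could alternatively silence buffer responses with 3 µM tetrodotoxin, which leaves TRPV1 responses intact. Start with the cap, and report the dose effects that persist through step 5.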